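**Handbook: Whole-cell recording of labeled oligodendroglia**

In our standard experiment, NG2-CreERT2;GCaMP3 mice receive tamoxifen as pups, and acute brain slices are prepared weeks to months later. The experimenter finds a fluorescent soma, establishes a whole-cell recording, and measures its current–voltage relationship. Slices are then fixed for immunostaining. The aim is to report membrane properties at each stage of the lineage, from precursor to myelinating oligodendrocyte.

Expect most visible cells with linear curves to be differentiating oligodendrocytes that lack myelin basic protein (MBP). Native GCaMP3 fluorescence falls during maturation, so a search for green somata can miss nearly all myelinating cells, even three months after induction. Calling cells mature from age, linearity and CC1 therefore overstates their stage.

1. **Fill every cell with biocytin.** The decisive evidence lies in its processes, which must be traceable after fixation.
2. **Stain for MBP, CC1 and NG2, on separate cells if necessary.** Cells become CC1+/NG2− before making sheaths, so those two markers leave the main question open.
3. **Incubate in primary antibody for four nights with 1% Triton.** Thick slices stain slowly. Treat a negative as uninterpretable unless adjacent myelin is labeled at the same depth.
4. **Read confocal stacks plane by plane, at steps of about 0.3 µm.** Projections merge branches with myelin above and below them.
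5. **Combine physiology, markers and shape to assign a stage.** Adjacent stages share features. Precursors are NG2+/CC1− and show rectification and sodium currents. Premyelinating cells are CC1+/NG2− and linear, with ramified branches lacking MBP. Myelinating cells have filled processes that continue into MBP+ sheaths, a finding that overrides the expectation above.
6. **Use the cautious name when MBP and sheath evidence are missing.** Report linear, CC1+/NG2− cells as "differentiating (putatively premyelinating) oligodendrocytes" chosen by live fluorescence, so readers understand the sample.
7. **Survey fixed sections with anti-GFP.** Recordings cannot establish that a stage is absent from tissue. Myelinating cells seen only with amplification point to biased selection, and recording them calls for a reporter verified to stay bright.

The loss of brightness is a qualitative observation from one reporter system, with no established mechanism. Do not extend it to tdTomato, other indicators or antibody-amplified material without checking.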